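Anyone doing expansion microscopy might assume that antibodies are useless once a brain section has been digested with protease. Nevertheless, a second round of staining can brighten it substantially, possibly because surviving targets become accessible or because pieces of the first antibodies remain to be bound.

Fly researchers similarly expect fixative to wipe out the readings of fluorescent lactate sensors. Yet differences between genotypes persist after a short, cold fixation, perhaps because the sensor holds its shape. Each group risks abandoning a workable measurement because of what ought to have happened to the sample.

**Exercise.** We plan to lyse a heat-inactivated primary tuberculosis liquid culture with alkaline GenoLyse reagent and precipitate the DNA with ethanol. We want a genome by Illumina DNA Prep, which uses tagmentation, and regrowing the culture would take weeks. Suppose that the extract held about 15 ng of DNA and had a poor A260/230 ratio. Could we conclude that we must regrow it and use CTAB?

**Solution.** This would reject a processed sample without trying the measurement itself. An assay can often work on a small surviving part, so indirect signs of damage make weak grounds for giving up. Here alkali stands where the protease and fixative stood, and the endangered feature is paired DNA strands. Blaming denaturation for the unimpressive numbers could waste weeks and a usable extract. The resemblance is only a pattern, since why usable DNA survives or re-forms is unknown.

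The conclusion doesn't follow. Precipitated, bead-cleaned GenoLyse extracts can sequence comparably to CTAB extracts. About 10 ng can suffice with resin-based extraction, though such low yields still need testing with GenoLyse, and poor ratios are often tolerated after clean-up. Conversely, Xpert buffer extracts fail even with high yields, so each reagent must be judged by performance. Clean this extract with an equal volume of AMPure XP beads and run a PCR for a roughly 600 bp mycobacterial target, which catches the Xpert failure. If it amplifies, make the library and decide on concentration, fragment size, mapping and depth.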